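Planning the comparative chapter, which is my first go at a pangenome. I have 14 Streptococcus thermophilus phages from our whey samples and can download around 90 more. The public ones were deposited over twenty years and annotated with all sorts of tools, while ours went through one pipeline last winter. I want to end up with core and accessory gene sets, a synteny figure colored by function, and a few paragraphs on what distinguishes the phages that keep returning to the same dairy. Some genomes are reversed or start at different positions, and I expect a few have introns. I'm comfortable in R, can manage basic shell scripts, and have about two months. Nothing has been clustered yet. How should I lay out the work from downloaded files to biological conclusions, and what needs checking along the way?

Start by reannotating all the genomes, yours included, with one pipeline, or annotation differences will masquerade as accessory genes. I'd use Pharokka, then Phold to improve the functional calls.

Spend the first two weeks removing duplicates, checking completeness with CheckV, reorienting with Dnaapler and annotating. Use the terminase as a common start, checking that no gene gets cut. Then group the genomes with VIRIDIC (95% for species, 70% for genera). Expect cos, pac and a few rarer groups, with little or no core shared by all.

In weeks three and four, cluster proteins with MMseqs2, starting at 50% identity and 80% coverage, and see whether conclusions survive at 30% and 70%. Define core within each group as present in at least 95%. PIRATE is a good alternative if you want the thresholds explored automatically. Confirm interesting absences with tblastn, and inspect split genes, especially endolysins, since introns can make one gene look like two.

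Next, draw representatives in gggenomes, colored by PHROG category. A misnamed family gives the same confident error in every genome, so look for duplicates of normally single roles, such as two small terminase subunits, and check those against structures with HHpred. Relabel when structure and neighboring genes agree on an alternative, recording the original label and database release, and mark unresolved cases uncertain. Leave the last three weeks for interpretation and writing.

For the returning phages, compare receptor-binding proteins, anti-CRISPRs, methyltransferases and matches to starter CRISPR spacers against close relatives that didn't recur. Check domains with HHpred before building a paragraph on any label. Near-identical repeat isolates count as one lineage, and starter rotation may explain recurrence, so get the dairy's records now.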